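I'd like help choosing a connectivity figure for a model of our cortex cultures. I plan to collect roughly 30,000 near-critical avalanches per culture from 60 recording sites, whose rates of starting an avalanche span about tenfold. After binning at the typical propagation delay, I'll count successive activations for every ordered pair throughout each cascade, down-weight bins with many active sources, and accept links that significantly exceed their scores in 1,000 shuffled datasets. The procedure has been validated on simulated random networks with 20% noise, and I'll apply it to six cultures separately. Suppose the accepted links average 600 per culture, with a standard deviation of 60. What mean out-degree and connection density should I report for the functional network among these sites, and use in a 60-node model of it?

The direct calculation gives 600 links over 60 sites, or 10 outgoing links per site. There are 60 × 59 = 3,540 possible directed links without self-connections, so the density is about 0.17.

That would be an underestimate if sites that rarely start avalanches were observed too seldom for their outgoing links to reach significance. However, 30,000 avalanches provide an average of 500 starts per site, and with a tenfold spread even the quietest should start roughly 100. You also count successive activations throughout each cascade, so a site contributes evidence whenever it is recruited, whoever began the event. Quiet initiators should therefore be sampled well enough that any few weak links they lose will barely move the mean.

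The direct calculation holds. Report a mean out-degree of 10 ± 1 and a density of 0.17 ± 0.02, both as mean ± standard deviation across six cultures. For the model, use about 600 directed links among the 60 nodes, equivalent to an average connection probability of 0.17.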